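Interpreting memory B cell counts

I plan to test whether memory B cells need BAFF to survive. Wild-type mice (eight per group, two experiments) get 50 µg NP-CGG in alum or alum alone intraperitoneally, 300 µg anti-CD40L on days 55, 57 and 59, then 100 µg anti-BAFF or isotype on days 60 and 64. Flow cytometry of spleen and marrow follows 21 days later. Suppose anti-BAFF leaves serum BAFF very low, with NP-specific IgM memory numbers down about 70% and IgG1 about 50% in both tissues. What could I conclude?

By day 60 memory is established, and anti-CD40L shuts down residual germinal centres in both groups, so the difference should reflect maintenance of existing cells. Low serum BAFF supports effective depletion, and the alum-only mice define background NP staining.

Could the missing cells simply have moved into the blood? Mouse blood holds roughly a few million B cells, against tens of millions in the spleen. Hiding half or more of the splenic memory pool would require a large rise in circulating memory cells, still present three weeks later. BAFF is principally a survival factor, and blocking it lowers B cell numbers in mouse blood and lymph nodes as well. With spleen and marrow falling together, relocation is an implausible explanation for losses this large.

Provided both experiments agree, you can conclude that a substantial share of established memory B cells needs BAFF for survival in vivo, with IgM memory apparently more dependent than IgG1 memory. About 30% and 50%, respectively, persist through three weeks of depletion.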